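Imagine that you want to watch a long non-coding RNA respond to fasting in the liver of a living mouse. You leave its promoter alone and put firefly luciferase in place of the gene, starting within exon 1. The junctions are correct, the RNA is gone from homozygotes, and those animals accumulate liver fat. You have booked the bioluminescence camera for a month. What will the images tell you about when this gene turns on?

You cannot know yet, because everything you have checked concerns the knockout. Whether luciferase follows the RNA is a separate question. A promoter may need help from regulatory or splicing elements in the first exon or intron, and you have removed much of that region. That explanation is untested, but the failure is real: at Hotair, lacZ reports from exon 2 and fails as a near-complete replacement, although either allele gives the phenotype. One locus cannot tell us the odds, and many exon 1 reporters work. Still, switching enzymes restores none of the deleted DNA.

So begin with a pilot. Give luciferin to a few heterozygotes, wild-type littermates, and mice from a proven luciferase line, and image them fed and fasted. Measure the RNA itself in matched wild-type livers. If light tracks RNA, carry on. If both are absent, try other conditions. If the RNA is there and only your positive control glows, suspect the allele. Keep it for studying liver fat, and follow expression by direct RNA measurement or with a reporter that spares exon 1 and the first intron.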